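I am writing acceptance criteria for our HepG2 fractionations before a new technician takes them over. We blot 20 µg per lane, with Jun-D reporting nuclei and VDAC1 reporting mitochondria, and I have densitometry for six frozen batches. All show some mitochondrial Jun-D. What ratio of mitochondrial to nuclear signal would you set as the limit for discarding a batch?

Your only nuclear marker is Jun-D, which, like c-Jun, also lives inside HepG2 mitochondria. Its mitochondrial share is unknown, so no ratio can separate clean batches from contaminated ones. Base the criterion on histone H3 instead. Reblot all six at equal loading, requiring strong H3 in each nuclear lane. Pass mitochondrial fractions that show enriched VDAC1, faint tubulin and at most a trace of H3 on long exposure, whatever their Jun-D signal. A distinct H3 band calls for gentler homogenization or another low-speed spin.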